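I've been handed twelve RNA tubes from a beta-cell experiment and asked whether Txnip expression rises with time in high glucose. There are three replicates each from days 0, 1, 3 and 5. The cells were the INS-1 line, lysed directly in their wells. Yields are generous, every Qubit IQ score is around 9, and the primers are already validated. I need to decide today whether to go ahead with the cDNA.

Normally I'd accept good yield and IQ, although IQ can flatter badly degraded RNA. That matters in RNase-rich material such as day 0 or 1 neonatal pig islets, where acinar carryover probably explains RNA integrity numbers around 2 to 3. There I would insist on electrophoresis first.

But INS-1 is a cell line. It contains no acinar cells, and day 0 involved no pancreas digestion, so that source of damage is absent. I'll reverse-transcribe equal inputs and run the qPCR as usual, noting that integrity was scored by IQ without electrophoretic confirmation.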